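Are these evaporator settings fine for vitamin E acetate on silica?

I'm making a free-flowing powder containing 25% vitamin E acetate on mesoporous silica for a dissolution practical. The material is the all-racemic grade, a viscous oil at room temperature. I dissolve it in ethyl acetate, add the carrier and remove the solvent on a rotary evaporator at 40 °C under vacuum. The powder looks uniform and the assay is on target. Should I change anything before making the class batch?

Best answer: Keep your settings. Cool evaporation causes trouble with crystalline drugs such as fenofibrate, which probably crystallize from the concentrating solution before the silica adsorbs them, and then release slowly. For those, boiling at atmospheric pressure before vacuum drying can help. Your compound is an oil at both processing and room temperature, so there are no crystals for extra heat to prevent. Evaporate at 40 °C under vacuum as before, dry thoroughly, check residual solvent and run your normal dissolution test before the class.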